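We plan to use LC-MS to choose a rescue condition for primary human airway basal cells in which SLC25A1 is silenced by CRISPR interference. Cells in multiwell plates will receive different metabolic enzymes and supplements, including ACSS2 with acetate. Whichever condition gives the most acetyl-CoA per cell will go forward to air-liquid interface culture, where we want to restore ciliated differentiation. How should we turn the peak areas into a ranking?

A peak area sums all the acetyl-CoA extracted, so ranking by it assumes that more means better differentiation. After SLC25A1 knockdown in these cells, that assumption fails: ACSS2 raises total acetyl-CoA, yet ACSS2 plus acetate reduces ciliation further. Your ranking could therefore reward a harmful condition.

Work instead from what silencing removes, which is exported citrate. Basal cells barely express the citrate importer SLC13A5, so express it and add citrate. Use LC-MS to confirm that intracellular citrate rises. Expect partial recovery, and rank conditions by ciliated area and FOXJ1 mRNA at about three weeks.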